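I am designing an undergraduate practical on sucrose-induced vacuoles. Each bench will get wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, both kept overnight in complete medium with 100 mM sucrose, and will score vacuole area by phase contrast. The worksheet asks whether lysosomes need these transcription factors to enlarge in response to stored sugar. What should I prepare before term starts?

The standard practical gives both lines one concentration and attributes any difference in swelling to how they respond. But sucrose must be endocytosed, and cells holding less have less reason to swell. These knockouts can accumulate less dextran even in complete medium, and their escape from oxidized lipid damage presumably comes from poor delivery. Uptake findings vary among laboratories, and sucrose may behave differently, so run a pilot on your stocks.

After the overnight incubation, wash the cells thoroughly and assay sucrose per milligram of protein, subtracting the value for cells given medium alone. Include fluorescent dextran in parallel wells, but let the sucrose result decide.

If the knockout contains less, try several concentrations and incubation times, going higher for that line while watching for osmotic injury. Look for conditions that give both lines the same sucrose content.

Use 100 mM throughout if the contents agree, and the matched conditions if you need them. If neither works, rewrite the worksheet to ask about the genes' overall effect on vacuoles, including uptake.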